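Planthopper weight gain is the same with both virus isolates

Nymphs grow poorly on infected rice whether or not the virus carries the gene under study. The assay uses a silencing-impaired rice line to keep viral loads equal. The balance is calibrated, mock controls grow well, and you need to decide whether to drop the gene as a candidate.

Keep it for now. The rice mutation may change why nymphs stay small. In both normal and impaired rice, compare each isolate with mocks using electrical feeding recordings and growth after transfer to healthy plants. Reduced phloem ingestion with recovery indicates deterrence, while sustained ingestion without recovery indicates toxicity. Other outcomes are ambiguous.

Find which treatment matches the mechanism of intact virus in normal rice. If the deletion isolate does, the gene is unnecessary as a trigger, but may have other effects. This guidance comes from limited aphid work, so verify it in planthoppers.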